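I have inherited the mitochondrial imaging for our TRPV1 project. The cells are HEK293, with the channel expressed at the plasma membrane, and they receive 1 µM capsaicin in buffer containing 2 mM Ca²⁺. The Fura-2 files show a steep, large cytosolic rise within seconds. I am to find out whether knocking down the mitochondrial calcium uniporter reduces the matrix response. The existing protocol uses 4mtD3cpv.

Matching the sensor to the expected signal comes first, and here that means keeping 4mtD3cpv. I would distrust it if TRPV1 were slowly leaking Ca²⁺ from the ER. SERCA recovers much of such a leak, leaving a matrix rise that this probe can miss despite responding to ATP. That job would call for mito-R-GECO1, perhaps 10 µM resiniferatoxin, and recording well before the rise turns into a fall at half an hour.

My channels, however, open onto 2 mM extracellular Ca²⁺, and Fura-2 already shows a large, fast influx. A Kd around 0.6 µM is reasonable for that. A higher-affinity probe could saturate and hide the difference between groups, so I will follow the existing protocol.

1. I will confirm the knockdown and transfect both knockdown and control cells with 4mtD3cpv 48 hours before imaging.
2. I will mount them in the usual buffer, excite the donor, and collect donor and acceptor emission with identical settings for both groups.
3. I will record a minute of baseline, add 1 µM capsaicin, and image every 2 seconds for five minutes. Separate coverslips will receive vehicle.
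4. I will finish with ionomycin in the presence of Ca²⁺ to estimate the sensor's ceiling. If the capsaicin peaks approach it, I will need a lower-affinity probe.
5. I will subtract background from each channel and divide acceptor by donor to obtain R. Each cell's response will be its peak (R − R₀)/R₀, where R₀ is the baseline ratio.
6. I will average cells within each independent transfection and compare the groups across those replicates.

I will also run Fura-2 on both groups, so that I do not mistake reduced Ca²⁺ entry for reduced mitochondrial uptake.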